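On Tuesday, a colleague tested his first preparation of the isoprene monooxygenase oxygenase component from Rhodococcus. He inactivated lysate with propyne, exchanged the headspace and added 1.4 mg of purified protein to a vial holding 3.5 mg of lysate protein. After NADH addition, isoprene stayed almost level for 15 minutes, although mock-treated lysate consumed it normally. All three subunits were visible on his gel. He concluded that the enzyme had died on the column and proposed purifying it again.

That vial could look the same with healthy enzyme. Too much oxygenase can slow the whole reaction, probably by tying up the lysate's coupling protein. Rescue can fail at 0.25 mg per mg of lysate protein, and he used 0.4.

He should aim for 0.1, meaning 0.35 mg, and also try roughly 0.09, 0.18 and 0.7 mg with the lysate unchanged, since the optimum is uncertain. Uptake above inactivated lysate alone would demonstrate activity. Adding his original 1.4 mg to mock-treated lysate would reveal whether that dose inhibits. Another purification can wait.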